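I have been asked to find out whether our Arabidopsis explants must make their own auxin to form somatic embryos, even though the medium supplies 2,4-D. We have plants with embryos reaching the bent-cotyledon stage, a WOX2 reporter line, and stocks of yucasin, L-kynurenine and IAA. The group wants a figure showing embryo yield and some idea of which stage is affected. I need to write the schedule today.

Above all, I must leave yucasin out for the first day. Fresh explants put directly on it can all die, and I could then mistake dead tissue for proof that initiation needs auxin synthesis. Good DMSO plates would not warn me. Waiting costs little, since new embryo identity only becomes visible about five days after treatment would begin.

On day 0, I will therefore dissect everything onto solid B5 with 2% sucrose and 4.5 µM 2,4-D. On day 1, I will shift explants to the same recipe with 50, 100 or 150 µM yucasin, or with 0.1% DMSO alone, matching the solvent throughout. The controls get moved too, so that handling cannot explain a difference. Doses of 10 to 20 µM are unlikely to do much with 2,4-D present.

I will keep a running record of survival and growth apart from yield, because I want a dose that leaves living explants with fewer embryos. On day 14, they go to half-strength MS with 1% sucrose and no 2,4-D, and I count on day 21. If a plate has no embryos, I will check its start time and look for bleaching and arrest before concluding anything.

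For the stage, I will image WOX2 on days 5 through 9. Controls should show faint cotyledon signal around day 6 or 7 that brightens a day or two later. If it appears and then fades on 150 µM, that favors a role in maintaining identity. I still could not exclude initiation driven by residual synthesis or by auxin made during preculture.

For specificity, I need L-kynurenine and an IAA rescue. The known amounts, 20 µM inhibitor and 12 to 500 nM IAA, belong to the more sensitive AHL15 overexpression system without 2,4-D, so I must titrate afresh.

Finally, the warning about death comes from one laboratory, without numbers or a mechanism. I can check it by exposing a few spare embryos from day 0 and comparing their survival.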